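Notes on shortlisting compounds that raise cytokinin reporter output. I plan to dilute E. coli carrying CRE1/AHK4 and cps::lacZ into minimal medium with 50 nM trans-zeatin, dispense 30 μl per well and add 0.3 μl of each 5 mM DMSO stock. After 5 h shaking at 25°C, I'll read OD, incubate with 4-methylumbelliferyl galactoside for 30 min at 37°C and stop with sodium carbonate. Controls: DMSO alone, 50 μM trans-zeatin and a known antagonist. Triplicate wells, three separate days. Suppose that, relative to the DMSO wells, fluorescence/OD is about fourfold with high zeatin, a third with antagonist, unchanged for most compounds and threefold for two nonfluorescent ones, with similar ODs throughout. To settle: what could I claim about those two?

Let's start with what each well receives. Adding 0.3 µl to 30 µl gives us about 50 µM compound and 1% DMSO. Could the solvent move the reporter? E. coli generally tolerates that much, and our reference wells contain it too. To explain two threefold hits, it would have to act very differently in those wells, while most compounds in the same solvent do nothing. We can dismiss that.

The controls show room to move both ways, so 50 nM zeatin isn't saturating. Similar ODs exclude a shrinking denominator, and the hits aren't fluorescent themselves.

Must the increase come through CRE1? The cps promoter is driven by the Rcs relay, which can respond to envelope stress, and a leakier envelope could also admit more substrate. Either could be large enough to matter for a mechanistic claim, but neither undoes a shortlist based on reporter output.

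We can claim that both compounds, at about 50 µM with 50 nM zeatin present, raise reporter output about threefold without an evident growth effect, and both belong on the shortlist. Before calling them receptor agonists or enhancers, we would run dose responses with and without zeatin, and in a matched strain lacking CRE1.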